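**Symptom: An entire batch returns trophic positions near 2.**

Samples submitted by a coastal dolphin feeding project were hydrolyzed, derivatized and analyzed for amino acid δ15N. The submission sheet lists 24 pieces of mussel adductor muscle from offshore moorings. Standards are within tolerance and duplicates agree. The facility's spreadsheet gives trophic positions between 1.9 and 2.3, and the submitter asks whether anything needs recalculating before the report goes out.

**Action:** Match the result to the organism actually analyzed before changing anything. These samples are mussels, which filter mainly phytoplankton and belong near level 2.

**Explanation:** The same reading would be a warning in cetacean skin. There, glutamic acid pulls away from phenylalanine more slowly than the default calibration assumes, and a predator can be scored as a herbivore. A proline-based estimate may help in that case, though findings differ between laboratories and it needs verifying against documented diets for the species and tissue. No dolphin tissue went into this batch, and the default calibration generally serves algae-feeding invertebrates well.

**Resolution:** Keep TP = 1 + (Glu − Phe − 3.4)/7.6. As with any batch, work through one row by hand to confirm that the spreadsheet reads the correct columns. A difference of 11‰ should return exactly 2. Scatter of a few tenths is compatible with ordinary uncertainty and a little animal material in the food. Release the values with their usual error estimates. No rerun or change of equation is needed.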